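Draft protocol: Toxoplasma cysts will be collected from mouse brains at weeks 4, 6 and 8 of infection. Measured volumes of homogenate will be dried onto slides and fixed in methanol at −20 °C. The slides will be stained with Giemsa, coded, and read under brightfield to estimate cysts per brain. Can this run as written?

Comments: A preservative comes ahead of a stain here, and whenever staining strength stands for quantity, such a treatment can shift the answer. Cysts offer an example. Fixation and storage in cold methanol weaken their periodic acid–Schiff fluorescence, for unknown reasons, so they seem poorer in amylopectin. That assay calls for 30 minutes in 4% paraformaldehyde and storage in phosphate-buffered saline at 4 °C.

For that error to arise, however, someone must be measuring the fluorescence. This protocol counts cysts by their appearance in Giemsa, for which methanol is the standard fixative. Proceed as drafted:

1. Record the total homogenate volume, mix well and spread measured aliquots.
2. Air-dry the slides and fix them in methanol.
3. Stain with Giemsa and code the slides.
4. Count the cysts and scale to the whole brain.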